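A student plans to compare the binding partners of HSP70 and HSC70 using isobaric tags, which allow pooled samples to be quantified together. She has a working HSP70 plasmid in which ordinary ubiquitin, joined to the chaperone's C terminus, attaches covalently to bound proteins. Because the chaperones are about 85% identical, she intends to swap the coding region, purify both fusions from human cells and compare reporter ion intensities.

**1. What should she change before growing cells?**

She should replace lysine 48 of the fused ubiquitin with arginine (K48R). Wild-type ubiquitin can erase nearly all HSC70 hits while sparing HSP70. The likely cause is that K48-linked chains direct the bait and its captured partners to the proteasome. Isobaric labeling happens after lysis, so it cannot recover material already lost in the cell.

**2. Why remake the HSP70 plasmid if it works?**

If the baits carry different ubiquitins, an effect of the tag could pass for paralog specificity. Both need K48R, and each needs a matched inactive control lacking ubiquitin's last two glycines (ΔGG). She should also include a ubiquitin-only control.

**3. How can she check the new design?**

Blots should show conjugate ladders for the active baits and none for ΔGG, and the reporter intensities should show enrichment of HOP, HIP and HSP90. Degradation is an inference from work in one cell line. Comparing both ubiquitin variants with and without brief proteasome inhibition is a sensible, though untested, check.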